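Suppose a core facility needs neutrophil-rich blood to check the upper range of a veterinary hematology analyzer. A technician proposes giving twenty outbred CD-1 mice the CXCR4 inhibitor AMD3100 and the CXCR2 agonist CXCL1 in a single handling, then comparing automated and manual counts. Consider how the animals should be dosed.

What could go wrong? Injected together, these drugs swiftly kill marrow-reconstituted C57BL/6 mice, including wild types. CD-1 mice might be vulnerable too.

What should replace the single handling? Give AMD3100 intraperitoneally at 5 mg/kg, wait 20 minutes, and give CXCL1 intravenously at 40 µg/kg. Reconstituted mice show no apparent ill effects.

Should all twenty be dosed now? No. What one laboratory sees, another may not. Watch a few continuously, with humane endpoints, beside vehicle and single-drug controls. Proceed if they stay healthy and their counts surpass both single-drug groups.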